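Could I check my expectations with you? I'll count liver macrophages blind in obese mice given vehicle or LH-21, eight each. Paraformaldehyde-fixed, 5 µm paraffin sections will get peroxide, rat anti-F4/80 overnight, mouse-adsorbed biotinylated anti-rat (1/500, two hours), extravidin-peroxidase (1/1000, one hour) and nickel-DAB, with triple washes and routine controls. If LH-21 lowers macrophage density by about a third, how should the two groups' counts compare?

If I imagine getting the wrong ratio despite clean controls, where would it have come from? Liver's endogenous biotin is an obvious candidate, since extravidin binds it and peroxide doesn't block it. But a no-primary section would reveal that, as it would residual peroxidase or secondary binding to mouse IgG. Biotin is also usually subdued in fixed paraffin sections without heat retrieval, and diffuse hepatocyte staining looks unlike sinusoidal macrophages. Failed F4/80 detection would likewise show in the positive control.

What those controls can't see is the step from stained profiles to cell counts. In fatty liver, macrophages can gather around fat-laden hepatocytes, and dense nickel-DAB could merge neighbours. If vehicle mice have more clusters, I'd undercount them and shrink the difference. To erase it, though, I'd have to miss an extra third of the vehicle group's cells. With 5 µm sections and most Kupffer cells scattered along sinusoids, that seems unlikely.

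LH-21 could also lower F4/80 per cell, making macrophages seem to disappear. But Kupffer cells express it strongly and this detection is amplified, so modest dimming should leave them countable, and nothing here suggests a drastic change.

I'd expect the LH-21 group to show about two-thirds as many F4/80-positive cells per unit area as the vehicle group, roughly 67 for every 100. The protocol should reflect that reduction as planned.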